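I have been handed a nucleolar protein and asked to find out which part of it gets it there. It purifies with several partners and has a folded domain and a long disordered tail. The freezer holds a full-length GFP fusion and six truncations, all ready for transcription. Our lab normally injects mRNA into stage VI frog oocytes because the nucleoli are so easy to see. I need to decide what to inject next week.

What would a dark nucleolus tell me? Those nucleoli were built long before my injection, so I would be asking whether a newcomer can join them. A real resident may fail, probably because the existing copies rarely give up their places. Its partners are no guide: Gar1 and Nhp2 accumulate in oocytes, yet Dkc1 and Nop10, from the same complex, do not detectably.

So I first need to ask whether mine belongs to a stable, early-assembling core. If it might, I will pilot embryos alongside oocytes. For Dkc1 I would go directly to embryos, where it accumulates. That precedent is narrow and the exchange explanation is untested, so my pilot has to decide.

The truncations can wait. I will inject the full-length fusion, with fibrillarin as a positive control, since I cannot lose a signal I never had.

Oocytes will get about 1 ng and one to three days. I will isolate nuclei under oil. If nucleoplasmic glow hides the nucleoli, I can isolate others in oocyte Ringer's solution and let them drain for 20 minutes. Embryos will get 100–500 pg at one or two cells, with imaging about a day later, after gastrulation. That range is only customary, so I will find the lowest clearly visible dose.

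Using unwashed nuclei only, I will subtract background and divide nucleolar by nucleoplasmic intensity. Around one or less means no enrichment. If fibrillarin works and my fusion is intact and nuclear but unenriched, I will look at embryos before recloning. Extra mRNA is unlikely to free occupied sites.

Wherever the full-length protein works, I will mutate partner contacts separately from the tail, checking that tail deletions spare those contacts. Endogenous protein could mask a deletion's effect. Finally, I will fuse red versions of failing mutants to an anti-GFP nanobody. Recruitment by GFP-fibrillarin would show that they can still enter the compartment.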